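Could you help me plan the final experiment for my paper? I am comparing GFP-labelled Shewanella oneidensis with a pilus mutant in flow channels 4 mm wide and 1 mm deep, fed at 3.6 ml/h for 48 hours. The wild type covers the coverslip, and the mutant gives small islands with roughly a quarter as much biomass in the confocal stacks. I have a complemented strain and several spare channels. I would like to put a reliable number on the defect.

The most important change is to flush the channels before your final images. Wall shear stress is about 6μQ/(wh²), with viscosity μ, flow Q, width w and depth h. Yours is only about 1.5 mPa, which may leave settled cells in place to be counted as biofilm. If half of your mutant's signal were loose, the apparent fourfold defect would really be eightfold. More replicates would simply repeat that bias.

1. Calibrate on spare wild-type channels. Increase the flow in steps, and choose a rate and duration at which drifting cells vanish and biomass levels off, with no established structures torn away. There is no universal setting.
2. At 48 hours, record GFP stacks at saved positions in each experimental channel.
3. Give every channel the same flush, using complete medium at growth temperature. Note the duration and the rate in ml/h, since pump speed means different flows in different tubing.
4. Image the saved positions again. Divide biomass after by biomass before to get the retained fraction.
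5. Go back to 3.6 ml/h and add SYTO 9 with propidium iodide. Measure retained biomass and the membrane-damaged fraction. Look for filaments too, as they suggest inhibited division.
6. Confirm that the wild type remained intact, that the mutant grows in liquid culture in this medium, and that the complemented strain makes biofilm that survives the flush.

Calculate the defect from retained biomass. Islands that stay and are viable justify the phrase "reduced biofilm formation", while those that leave should be called loosely associated cells.

A flush can also strip real but fragile biofilm, so if weak attachment is part of your question, report the earlier stacks as results too. The evidence for this precaution is qualitative, and your paired images will show how much it matters for your strain.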